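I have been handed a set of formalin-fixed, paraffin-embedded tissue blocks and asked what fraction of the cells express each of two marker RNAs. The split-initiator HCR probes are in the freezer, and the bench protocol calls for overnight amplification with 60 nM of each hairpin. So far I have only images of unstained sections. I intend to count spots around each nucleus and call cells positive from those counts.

Before staining, I should tune the hairpin concentration. A night at 60 nM can generate nonspecific spots that I would score as RNA. Stopping earlier would dim real spots in this autofluorescent tissue, so I will keep the overnight step and start at 6 nM per hairpin. That reportedly lowers background while leaving spots countable enough to classify cells. Since the advantage rests on one laboratory's experience, I will try 6, 20 and 60 nM on adjacent sections, each with a no-probe control, and keep the lowest that preserves detection in known positive cells.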